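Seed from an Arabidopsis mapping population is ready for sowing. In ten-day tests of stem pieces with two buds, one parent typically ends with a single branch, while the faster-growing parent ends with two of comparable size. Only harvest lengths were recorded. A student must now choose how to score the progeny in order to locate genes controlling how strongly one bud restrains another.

**1. Most people would map the longer branch's share of total length at harvest. What could go wrong?**

This share, the relative growth index, approaches 0.5 both when buds grow together and when a dominant branch stops and its suppressed partner catches up. The student could therefore map branch arrest and mistake it for weak competition. Ten days is no safeguard, since a fast line can complete a handover within that time.

**2. What should be done before choosing the trait?**

Retest the parents with daily measurements. For each piece with an active bud (growing faster than about 2.5 mm/day), graph top against bottom length in date order. Tally diagonal paths as simultaneous, paths along an axis as dominant, and paths that turn sharply off an axis as sequential. Verify that late buds accelerated only as their partners slowed.

**3. How does the outcome determine the scoring?**

Without handovers, harvest scores are reasonable, provided time courses of some progeny agree. With handovers, follow the progeny daily and score pattern frequencies. The index before arrest adds information, but has not been validated as a correction.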